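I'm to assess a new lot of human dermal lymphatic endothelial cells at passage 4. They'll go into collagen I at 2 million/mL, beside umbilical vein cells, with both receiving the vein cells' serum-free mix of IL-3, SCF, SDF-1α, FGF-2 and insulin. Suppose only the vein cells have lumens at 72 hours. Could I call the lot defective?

One contestant would be playing at home. Identical conditions flatter whichever candidate they suit best. I've met this in chromatin mapping, where the tagging temperature used for unfixed nuclei shortchanges promoter signal in fixed ones. My inherited setting is the medium, and it could make me reject healthy cells.

So I couldn't. Those five factors ordinarily leave dermal lymphatic cells as cords that seem to disintegrate. For a fair assessment, I'll include 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin from the first feed, renewing them with the factors at 48 hours. Competent cells should then form open, branching tubes by 72 hours, which I'll check in confocal sections.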